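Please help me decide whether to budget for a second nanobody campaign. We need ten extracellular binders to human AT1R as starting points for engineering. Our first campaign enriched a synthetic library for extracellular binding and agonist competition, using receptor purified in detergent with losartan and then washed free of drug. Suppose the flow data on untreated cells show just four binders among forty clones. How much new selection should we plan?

Untreated cells undercount binders from such campaigns, because some clones need a particular antagonist to bind. Including antagonists can roughly triple the count, so rescreen before spending. Test at 250 nM with no ligand, losartan itself, two other antagonists and agonist, since the required drug may be new to the clone. Pretreat with 10 µM ligand for 30 minutes at 4 °C and maintain 5 µM thereafter. Count clones staining receptor-expressing cells above ligand-matched, receptor-negative controls in any condition, and fund another campaign only if you still fall short of ten.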